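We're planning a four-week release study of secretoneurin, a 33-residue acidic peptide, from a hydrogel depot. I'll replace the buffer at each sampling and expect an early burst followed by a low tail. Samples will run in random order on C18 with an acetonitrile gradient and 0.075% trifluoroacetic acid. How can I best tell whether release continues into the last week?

Protect the late samples from whatever precedes them. Under these conditions, a peptide fitting that description reportedly carries over from concentrated injections, especially when protamine is low or absent. A burst sample could thus make the next vial look like continuing release, and cumulative totals would retain the error. Taking the gradient to 98% acetonitrile reportedly doesn't stop it, so place blanks after burst samples and high standards.

Beforehand, run a clean blank, your unspiked top standard, water, and finally a 75 µg/mL protamine blank. After both blanks clear, repeat with the standard containing 75 µg/mL protamine.

If that makes obvious carry-over negligible or lifts the standard's area, and solutions remain clear with distinct peaks, add the same spike to every standard and withdrawn sample. Verify recovery in one release sample. This is a usable recipe, but some residue may remain, so keep the blanks. If it doesn't help, drop it and try needle washes.

Count a week-four peak as release only when a clean blank separates it from the last concentrated injection.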